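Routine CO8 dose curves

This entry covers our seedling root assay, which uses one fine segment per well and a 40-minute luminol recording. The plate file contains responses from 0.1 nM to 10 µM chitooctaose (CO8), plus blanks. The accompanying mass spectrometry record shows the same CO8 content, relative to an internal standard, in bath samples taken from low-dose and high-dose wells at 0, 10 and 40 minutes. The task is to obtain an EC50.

1. Read the bath record first. Root chitinases can distort a dose curve when they consume CO8 during exposure, as with Medicago roots, which can remove about half in 10 minutes. That calls for 1 mM acetazolamide for 30 minutes beforehand and throughout exposure. Here the CO8 level holds steady, so the applied doses are valid.
2. Use the plate as recorded. An inhibitor would have no appreciable loss to prevent and could introduce effects of its own.
3. Subtract the CO8-free blank, because roots and reagents produce background light. Take the same measure, such as peak height, from every trace so that wells are comparable.
4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes steepness. Confirm that both plateaus are covered, since the midpoint is otherwise poorly constrained.
5. Report the EC50 with its uncertainty, species, tissue amount and well volume. Repeat the bath sampling if those conditions change, because each can affect how long CO8 lasts.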